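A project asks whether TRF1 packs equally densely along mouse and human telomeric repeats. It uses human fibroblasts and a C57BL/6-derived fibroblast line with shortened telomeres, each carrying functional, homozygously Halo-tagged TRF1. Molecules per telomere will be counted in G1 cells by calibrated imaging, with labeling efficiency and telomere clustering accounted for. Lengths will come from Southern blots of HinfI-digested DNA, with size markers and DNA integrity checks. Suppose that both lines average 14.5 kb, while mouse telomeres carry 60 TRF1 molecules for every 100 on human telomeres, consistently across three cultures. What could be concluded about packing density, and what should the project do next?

The counts give a ratio of 0.6, and with labeling, clustering and cell cycle stage accounted for, I see little reason to doubt it. Turning that into density requires the length of the repeats, though, and your 14.5 kb includes everything from the last HinfI site to the chromosome end. Markers and integrity checks establish the fragment's size without telling you how much of it is TTAGGG.

How large would the extra DNA have to be to matter? Human terminal fragments typically include roughly 2 to 4 kb of subtelomeric and variant sequence, leaving about 11.5 kb of repeats. At equal density, the mouse tracts would be about 7 kb, leaving some 7.5 kb of uncut flank. In ordinary sequence HinfI cuts every few hundred bases, so that would be very unlikely. Indeed, if the mouse flanks are short, the true density ratio is nearer 0.5 and you are understating the difference.

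But half of mouse chromosome ends lie beside centromeric regions rich in tandem repeats, where average cutting frequencies are a poor guide. A repeat unit lacking the site can leave a long array uncut. Those ends would need around 13 kb of flank, with 2 kb at the others, to erase the whole effect. That is a lot, but within the scale of satellite arrays. Flanks that matter little beside the usual 40 to 50 kb C57BL/6 telomere become a large share of a shortened one, and three cultures would reproduce the same offset.

For now, you can say that these mouse telomeres carry 40% less TRF1 each, with sparser packing plausible but unproven. The next step should be to measure the repeat tracts directly in both lines by telomere long-read sequencing. If mouse tracts are about 60% as long as human ones, the counts are consistent with equal packing. If they are clearly longer than that, report lower density in the mouse line, calculated from the sequenced lengths.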